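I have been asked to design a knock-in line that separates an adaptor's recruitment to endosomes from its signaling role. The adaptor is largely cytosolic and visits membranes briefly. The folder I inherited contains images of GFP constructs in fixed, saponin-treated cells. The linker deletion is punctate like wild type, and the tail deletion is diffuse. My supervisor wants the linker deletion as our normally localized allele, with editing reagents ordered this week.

Ordering now could make me mistake failed recruitment for failed signaling. Once cytosol washes out, a barely recruited mutant can look properly punctate. The diffuse tail deletion offers no reassurance, and processing might have destroyed its real puncta.

I need unsaturated live images first, with matched, near-native expression and endosomes outlined by their own marker. For 20–30 cells per construct across transfections, I'll subtract background, divide summed endosomal GFP by whole-cell GFP, and compare with wild type.

Labs' experiences differ, so I'll also process those dishes to see whether our adaptor is affected.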